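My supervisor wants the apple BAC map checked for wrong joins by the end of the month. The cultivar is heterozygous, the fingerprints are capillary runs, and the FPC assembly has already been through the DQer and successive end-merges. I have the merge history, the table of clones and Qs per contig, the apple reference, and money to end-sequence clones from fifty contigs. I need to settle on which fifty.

The merge history is tempting, but strong false joins can arise in the initial build, outlast the DQer and usually survive 1e-60. Their leftover Q clones are my clue. I'll rank contigs by Q clones divided by total clones and sequence along those above roughly 20% first. I'll split only where anchors show at least two clones on each of two chromosomes, or distant clusters on one. Other labs' results are mixed, so I'll include random low-Q contigs and see whether the ranking actually finds more chimeras here.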